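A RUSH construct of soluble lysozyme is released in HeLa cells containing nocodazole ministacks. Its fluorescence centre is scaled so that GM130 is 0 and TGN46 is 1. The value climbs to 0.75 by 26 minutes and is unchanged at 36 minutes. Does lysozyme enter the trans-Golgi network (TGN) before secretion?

Each molecule contributes light from its own position, so the centre is x = Σfᵢxᵢ, with fraction fᵢ at position xᵢ. If ER influx maintains a cis fraction f and the remainder occupies the TGN, x = 1 − f. Thus 0.75 could mean three quarters is already there.

Three tests follow. Shrink f by chasing for at least 60 minutes. Measure the fractions by immunogold electron microscopy at the plateau. Add a furin site and check that secreted molecules are cleaved. Agreement indicates TGN passage. Results vary among labs, so confirm this in your cells.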